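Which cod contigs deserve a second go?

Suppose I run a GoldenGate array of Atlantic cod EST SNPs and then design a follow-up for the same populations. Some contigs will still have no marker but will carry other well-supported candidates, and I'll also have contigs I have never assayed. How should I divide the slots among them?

Most people would use the untouched contigs first and treat all the rest as equally poor. That undervalues contigs where the assay simply failed. A different SNP on one of those yields a marker roughly one time in two, as an untouched contig does. Where the first SNP was monomorphic, expect one in three. This comes from one cod array and the reason remains open, but the ranking doesn't depend on the reason. Give failed and untried contigs joint priority, and save monomorphic ones for must-have genes or leftover space.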